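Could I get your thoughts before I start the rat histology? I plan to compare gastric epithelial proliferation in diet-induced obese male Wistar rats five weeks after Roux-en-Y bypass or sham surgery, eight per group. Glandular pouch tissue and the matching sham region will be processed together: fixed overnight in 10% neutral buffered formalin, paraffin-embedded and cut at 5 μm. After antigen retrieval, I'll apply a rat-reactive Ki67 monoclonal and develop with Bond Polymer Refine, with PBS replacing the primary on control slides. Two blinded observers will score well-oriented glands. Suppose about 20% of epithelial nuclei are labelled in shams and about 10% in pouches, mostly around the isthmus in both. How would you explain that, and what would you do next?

Ki67 marks nuclei in cycling cells, and gastric glands renew from the isthmus, so that band serves as a built-in positive control. Could poor fixation or retrieval be hiding cycling cells in the pouches? I'd expect that to give blank or patchy sections, whereas yours would have labelling in the right place, and both groups share the same processing. So I'd read this as a real halving of the proliferating fraction, provided it holds across rats, with each animal counted as one replicate.

As for why, my first thought is less trophic drive. Bypass diverts food from the antrum, which can reduce gastrin release, and gastrin supports growth of the oxyntic mucosa. Lower food intake, weight loss or cut vagal branches could also contribute.

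Next I'd measure fasting and fed plasma gastrin, and add weight-matched shams to separate the rerouting from the weight loss. On your existing blocks, I'd measure mucosal height, count labelled and total cells per gland, and stain for cleaved caspase-3 to see whether the lining is thinning or simply renewing more slowly.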